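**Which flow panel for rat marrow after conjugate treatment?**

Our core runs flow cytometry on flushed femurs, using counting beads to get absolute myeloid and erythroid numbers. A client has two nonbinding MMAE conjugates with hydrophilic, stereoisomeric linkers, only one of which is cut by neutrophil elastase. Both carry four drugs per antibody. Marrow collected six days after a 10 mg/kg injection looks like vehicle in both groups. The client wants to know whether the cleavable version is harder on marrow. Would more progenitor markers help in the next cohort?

**Best answer**

Your panel is probably adequate. The change most likely to help is collecting marrow on day 29, after four weekly injections.

At day 6 you are mostly looking at damage that seems to follow hydrophobicity. Hydrophilic stereoisomers should cause little of it, and in similar amounts. The harm associated with protease cleavage appears to be delayed and cumulative, and extra markers cannot reveal an injury that has yet to develop.

Before the next cohort, ask the client to verify that the antibody, loading and antibody exposure are the same. They should also compare nonspecific binding by holding fluorescent versions in plasma at 37 °C for 96 hours and quantifying high-molecular-weight material on a size-exclusion column.

Then run three arms, vehicle and each conjugate, ideally with five or six rats apiece. Inject 10 mg/kg intravenously on days 1, 8, 15 and 22. Because a femur flush is terminal, follow the time course in blood, with neutrophil and reticulocyte counts before the second and fourth injections and on day 28 or 29. That also saves you an early harvest group. On day 29, flush one femur for your panel, and fix the other with the sternum for myeloid and erythroid cellularity grading. Agree beforehand that the main test is the late difference between conjugates.

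Cleavage is implicated if the arms track together at first and the cleavable arm then drops, with sections to confirm it. A quiet first week is no reason to escalate. A wide early split calls for another look at binding and clearance, while severe depletion in both arms calls for a lower dose. Free MMAE is worth assaying, and cleavage may raise it despite equal antibody levels.

This timing has limited support, so check it against your own blood series. Also, an effect would not prove that elastase is the responsible enzyme in the animal.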